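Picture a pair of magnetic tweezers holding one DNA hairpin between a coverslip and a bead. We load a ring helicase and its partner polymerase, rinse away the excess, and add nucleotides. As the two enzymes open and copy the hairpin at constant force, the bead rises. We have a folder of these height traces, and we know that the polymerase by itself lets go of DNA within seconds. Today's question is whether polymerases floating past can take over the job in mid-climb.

You might say, add a dead polymerase and watch the climbs get shorter. But you have assumed two things. One is that the resident is easy to remove, although a helicase can turn a stay of seconds into minutes. The other is that the dead protein does nothing else, although it may grip the helicase and stabilize it.

Write this down: L ≈ v/(k₀(c) + k_ex·c). Run length is speed divided by the sum of the spontaneous stopping rate and the displacement rate. Raise the competitor concentration c, and the second term may rise while the first falls. Your climbs could get longer.

The first step matters most. At one force, record with no free polymerase, with active polymerase, and with the same concentration of a mutant lacking both synthesis and exonuclease activity. If dead gives shorter runs than active, think exchange. If both extend runs equally, think stabilization.

Second, give the mutant to the helicase alone and look for longer unwinding. Note that speed, so you can tell unwinding from synthesis, because both lift the bead.

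Third, score uninterrupted climbs separately from total travel. Try defining a pause as three seconds or more below a tenth of the mean rate. Get your resolution from idle tethers, and leave unresolved bins out of your exponential fits.

Fourth, watch for synthesis restarting when only mutant is free. That means the original enzyme stayed.

Fifth, load the mutant first and offer active enzyme. A lack of rescue argues against exchange.

Sixth, run a test-tube time course with saturating mutant. If products grow normally and stop near the unchallenged single-molecule total, the mutant competes, but probably takes only vacated places. Use low-force traces for that comparison, since pulling helps open the fork.

Finally, remember that bead height never shows you extra polymerases binding, and that higher concentrations or the lagging strand may behave differently.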